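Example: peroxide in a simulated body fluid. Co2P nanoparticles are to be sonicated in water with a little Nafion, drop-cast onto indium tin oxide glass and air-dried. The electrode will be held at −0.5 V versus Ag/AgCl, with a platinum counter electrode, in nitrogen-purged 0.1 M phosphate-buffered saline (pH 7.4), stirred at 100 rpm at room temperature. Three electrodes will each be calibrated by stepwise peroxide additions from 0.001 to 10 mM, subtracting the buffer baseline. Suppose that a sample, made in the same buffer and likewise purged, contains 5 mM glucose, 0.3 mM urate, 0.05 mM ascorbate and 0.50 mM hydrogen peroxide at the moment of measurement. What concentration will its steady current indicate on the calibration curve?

The current will indicate about 0.50 mM hydrogen peroxide, within the ordinary scatter of the three electrodes.

At −0.5 V, the Co2P film reduces peroxide and gives a cathodic current. The sample and standards share the same buffer, pH, temperature and stirring, so equal peroxide concentrations give equal currents. Both have been purged of oxygen, and the remaining background is removed by subtracting the baseline. The value also lies well inside the calibrated range.

The other solutes might seem troublesome, particularly glucose at ten times the peroxide concentration. To add a signal, though, they would have to react at this potential. Ascorbate and urate interfere with peroxide sensors by being oxidised at positive potentials, and −0.5 V is far too negative for that. Glucose oxidation on cobalt materials generally needs alkaline solution and a positive potential. None of the three is appreciably reduced here.

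Ascorbate can slowly consume peroxide in solution, but 0.05 mM could remove only about a tenth of it even if that reaction went to completion. The stated 0.50 mM is also the concentration at the moment of measurement, so any earlier loss is already accounted for.

Each electrode's baseline-subtracted current will therefore match that of its own 0.50 mM standard.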